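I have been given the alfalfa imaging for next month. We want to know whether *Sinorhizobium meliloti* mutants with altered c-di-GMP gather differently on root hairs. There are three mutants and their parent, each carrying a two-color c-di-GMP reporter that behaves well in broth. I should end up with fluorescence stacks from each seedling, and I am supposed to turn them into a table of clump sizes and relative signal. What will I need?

Every clump in those stacks will be built by cells that are also carrying the reporter, so its shape could reflect the construct as well as the genotype. Good behavior in broth doesn't settle that. The sensor pFY4535 works in culture, yet in squid, high-c-di-GMP *Vibrio fischeri* carrying it forms loose little groups instead of aggregates. That isn't established for rhizobia, so I need a comparison first.

I'll make GFP-only versions of all four strains and put them on their own seedlings, at the same dose and imaging time as the reporter versions. The strongest-signal strain goes first, but each needs its own comparison, as the parent can't stand in for a mutant. I need enough plants to see the usual spread in clump area, count and compactness.

If a pair differs, a constitutive mCherry version will show which is the odd one. If that is the reporter, I'll tabulate GFP sizes and leave the signal column empty. If a pair matches, I'll trace the reporter clumps in the constitutive color and enter the responsive-to-constitutive ratio, with each background subtracted.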